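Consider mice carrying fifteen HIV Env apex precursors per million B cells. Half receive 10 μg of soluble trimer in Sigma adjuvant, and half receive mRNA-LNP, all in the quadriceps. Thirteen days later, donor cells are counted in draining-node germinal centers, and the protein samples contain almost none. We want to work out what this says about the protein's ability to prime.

Recruitment requires both an epitope capable of priming and its delivery to rare precursors. Schematically, response = precursor number × effective delivery × priming ability. A zero implicates the last factor only if the others are adequate.

Sharing a route does not equalize delivery across formats. This protein formulation can fail from muscle yet prime intraperitoneally, for reasons still unproven.

Therefore, inject the same 10 μg intraperitoneally and count antigen-specific donor cells in splenic germinal centers. Keep intramuscular protein as a route control. Splenic recruitment establishes that the protein can prime.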